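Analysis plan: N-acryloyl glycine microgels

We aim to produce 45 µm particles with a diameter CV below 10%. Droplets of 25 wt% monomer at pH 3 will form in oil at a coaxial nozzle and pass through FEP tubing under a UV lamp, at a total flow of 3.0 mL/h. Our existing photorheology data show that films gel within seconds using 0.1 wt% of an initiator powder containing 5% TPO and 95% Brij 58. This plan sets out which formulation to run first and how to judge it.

We will not carry over the film loading, because its surfactant can lower interfacial tension enough to cause jetting and scattered sizes. We will screen tenfold dilutions by photorheology and run the lowest that gels reliably, provisionally 0.001 wt% powder. Monomer will remain at 25 wt%, and 1.0 mL of illuminated tubing will provide 20 minutes, extended if necessary to ten film gel times. We will calculate CV from about 100 particles in oil and assess conversion by FTIR, since the tolerable loading is uncertain. Incomplete cure will prompt longer exposure before any extra powder.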